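Correlating spinal fluid proteins with diffusion MRI is meant to connect brain chemistry with tissue damage. Yet large ventricles may both dilute the proteins and mix fluid into the image, exaggerating the connection in older adults.

Dopamine transporter scans also pick up anatomy. After scaling to a template, small heads have disproportionately large striata, and a fixed sample of bright voxels reads too high. In each, differences between subjects leak into the measurement.

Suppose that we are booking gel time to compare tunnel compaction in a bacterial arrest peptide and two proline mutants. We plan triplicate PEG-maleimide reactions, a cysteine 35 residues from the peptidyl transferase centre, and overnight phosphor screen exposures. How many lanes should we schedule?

The count assumes that different subjects share one scale. Where they don't, an incidental difference gets reported as the finding. Our equivalent of anatomy is each construct's labelling plateau outside the ribosome: about 25% for extended variants and 40–50% for compact wild type. Position 35 lies on that plateau, so nine lanes could convincingly show extended mutants as the more compact. Book enough to find where each plateau ends.

1. Make cysteines at 20, 25, 30, 35, 40 and 45 in all three backgrounds.
2. Schedule 54 lanes, plus RNase-release controls.
3. Divide each shifted fraction by its own construct's plateau.
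4. Compare where the ratios cross one half, taking longer protected stretches as greater compaction.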